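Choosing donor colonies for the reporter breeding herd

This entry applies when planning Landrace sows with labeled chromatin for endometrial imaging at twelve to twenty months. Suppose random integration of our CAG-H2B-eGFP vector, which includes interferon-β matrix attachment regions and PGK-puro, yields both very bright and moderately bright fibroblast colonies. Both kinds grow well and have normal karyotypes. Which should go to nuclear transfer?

1. Send neither. This vector can give evenly labeled piglets that become severely lame, tremulous and ataxic at three to five months. Protein excess is only a suspected cause, and dimmer colonies still carry the other elements, so reduced brightness does not establish safety.

2. Make new cells with IRES-H2B-eGFP in the 3′ untranslated region of one ACTB allele, omitting CAG, the attachment regions and PGK-puro. This design yields fertile pigs without the disorder through at least two years.

3. Use Cas9 with 1 kb homology arms, and leave the stop codon and native polyadenylation signal intact so that the allele still makes beta-actin.

4. Accept about half the usual CAG fluorescence in culture, because that is sufficient to follow live chromosomes.

5. Require PCR evidence of both junctions and an untagged allele. The junctions confirm targeting, and the untagged allele matters because homozygote safety is unknown.

6. Clone from verified cells and check piglets for uniform labeling. Because that check cannot reveal later illness, hold herd expansion until the founders are sound adults.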